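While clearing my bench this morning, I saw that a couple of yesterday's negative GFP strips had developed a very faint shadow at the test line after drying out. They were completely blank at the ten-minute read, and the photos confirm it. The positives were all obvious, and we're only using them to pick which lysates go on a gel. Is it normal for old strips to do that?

Yes, that's normal. As a strip dries, leftover conjugate can creep back from the wick and settle at the test line, and dry membrane shows up traces of colour that you couldn't see when it was wet.

The ten-minute read is the one that counts, and your photos show those were blank, so call them negative and pick your lysates as planned. There's no need to repeat anything. Keep photographing at ten minutes and bin the strips afterwards, so nobody rereads them the next day.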